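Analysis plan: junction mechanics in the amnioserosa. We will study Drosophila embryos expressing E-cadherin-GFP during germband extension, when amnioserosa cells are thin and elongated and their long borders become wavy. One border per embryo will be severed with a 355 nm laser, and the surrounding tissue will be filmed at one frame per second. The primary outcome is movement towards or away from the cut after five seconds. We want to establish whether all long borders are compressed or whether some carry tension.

Add histone-RFP and cut only where a fresh stack shows no nucleus, from any cell, under the border. Pilot damage will set the clearance. Amnioserosa nuclei often reach beneath junctions, and hitting one is associated with outward movement, so cadherin alone could suggest tension in compressed tissue.

Nuclei will be reimaged after each cut and scored for damage by someone blind to the movement. We will report hits separately and tabulate them against direction, since the link is only a correlation. Tension will be considered only if outward movement persists with nuclei intact.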